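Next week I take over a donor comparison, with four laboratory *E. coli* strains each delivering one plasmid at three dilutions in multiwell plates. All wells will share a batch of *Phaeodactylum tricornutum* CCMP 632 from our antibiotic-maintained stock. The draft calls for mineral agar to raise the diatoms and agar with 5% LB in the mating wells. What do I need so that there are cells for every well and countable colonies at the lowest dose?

I need better recipient plates. With this antibiotic-kept strain, four days on 5% LB agar more than doubles the cells collected and the colonies each cell yields. Following the draft would leave me shorter of both, and sparse wells would suffer most from counting noise.

The boost may vary between donors, so I'll record the growth medium alongside the ranking. Changing donors is no reason to drop the broth. I'll raise all recipients for four days on half-strength L1 agar with 5% LB, pool them, and dispense equal numbers into the LB-containing wells.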